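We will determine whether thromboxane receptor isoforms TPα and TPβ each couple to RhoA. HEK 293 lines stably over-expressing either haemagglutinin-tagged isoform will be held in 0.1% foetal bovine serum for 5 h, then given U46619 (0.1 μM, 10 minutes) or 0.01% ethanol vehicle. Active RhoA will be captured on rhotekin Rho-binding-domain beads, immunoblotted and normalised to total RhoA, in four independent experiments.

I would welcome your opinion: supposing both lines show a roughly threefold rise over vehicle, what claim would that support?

Rhotekin beads capture GTP-bound RhoA, so a rise relative to total RhoA reflects activation. The handling offers little alternative explanation. Ethanol at 0.01% is under 2 mM and is matched in the control, as are the low-serum incubation and the disturbance of adding liquid. GTP hydrolysis during lysis would tend to erode the signal, and the small haemagglutinin tag is unlikely to create coupling that the receptor lacks.

The more serious question is whether U46619 could act through something already in the host cells. At 0.1 μM it is a fairly selective thromboxane receptor agonist, and substantial action at other prostanoid receptors generally needs higher concentrations. Any native thromboxane receptor in HEK 293 cells is scarce beside a stably over-expressed one. To overturn the reading, that small pool would have to supply essentially the whole threefold response, which is unlikely. Parental cells treated alongside would document the background, with little response expected.

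Over-expression itself limits the scope of the result. Abundant receptor can engage pathways more readily than at native density, and a single dose and time can conceal differences in potency or kinetics. This matters for ranking the isoforms, but does not undermine their ability to signal.

A roughly threefold rise in both lines would support the claim that TPα and TPβ can each couple to RhoA activation on agonist stimulation when expressed in HEK 293 cells. It would not by itself establish equal coupling efficiency, identify the G protein involved or give the strength of the response in native tissue.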